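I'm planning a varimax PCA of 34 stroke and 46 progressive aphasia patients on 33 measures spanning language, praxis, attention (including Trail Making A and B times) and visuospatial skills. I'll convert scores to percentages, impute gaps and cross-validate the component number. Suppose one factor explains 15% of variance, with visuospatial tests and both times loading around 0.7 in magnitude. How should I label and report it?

Label it a visuospatial factor, or "visuospatial/attention" if you want the name to reflect the Trail Making contribution. Report that it explains 15% of the total variance after rotation and is defined by the visuospatial tests and Trail Making A and B, with loadings of about 0.7 in magnitude.

The label fits because both trails require the patient to scan a page, locate targets and move between them in order. Part A makes little demand on switching, and it loads as strongly as Part B, so what they share here is more plausibly visual search and attention than executive control.

Both times also depend on hand speed, and some stroke patients will be using their non-preferred hand, so it is fair to ask whether this could be a motor factor. For that to be so, motor ability would have to account for the visuospatial scores as well. The two times would otherwise tend to form their own small component or join the praxis measures. Your factor represents about five variables' worth of variance (15% of 33), and the two times contribute only about one (2 × 0.7²). Roughly four-fifths therefore comes from other measures, led by visuospatial tests that are ordinarily scored for accuracy. Motor slowing may add variance to the times, but it is an unlikely source of this pattern and does not change the name.

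In the report, give the full rotated loading matrix, the cross-validated number of components, the amount of imputed data and the sample of 80 patients. State how the times were converted to percentages and which direction means better performance. If higher values still mean slower completion, they should load opposite in sign to the accuracy scores, which is the expected pattern for a single ability. Orient the factor so that higher scores mean better visuospatial performance.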